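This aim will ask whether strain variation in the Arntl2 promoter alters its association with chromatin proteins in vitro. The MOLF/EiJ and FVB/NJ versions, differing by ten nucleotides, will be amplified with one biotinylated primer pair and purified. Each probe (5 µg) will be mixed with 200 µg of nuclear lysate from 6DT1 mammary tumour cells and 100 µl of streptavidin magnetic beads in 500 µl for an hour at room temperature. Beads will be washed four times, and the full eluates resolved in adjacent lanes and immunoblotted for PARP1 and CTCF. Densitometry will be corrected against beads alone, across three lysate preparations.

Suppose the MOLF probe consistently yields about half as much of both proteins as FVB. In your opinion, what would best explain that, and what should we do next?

When two proteins fall by the same factor, it is natural to ask whether the MOLF lane simply received less material. That would require a roughly twofold shortfall in captured probe or recovered beads, always affecting the same allele. The design leaves little room for this. The probes are purified, nearly identical, biotinylated through the same primers and added at equal mass to equal amounts of beads and lysate. Loading each eluate in full removes any sampling step, and accidental bead loss or uneven transfer should not halve the same sample across three preparations. Equalising total eluted protein would actually be unhelpful, since recovery is what the assay measures.

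A parallel decrease is also biologically reasonable. CTCF recognises DNA sequence, so a few substitutions can weaken its binding, and it can associate with PARP1. PARP1 also binds DNA ends, but those are the same on both probes and would tend to dilute a difference.

The best explanation is that one or more of the ten variants reduce the association of these proteins with the MOLF promoter in vitro, possibly by weakening a site that recruits both. Next, locate the variants relative to predicted CTCF motifs and swap candidates reciprocally between the probes to see whether binding follows them. Then test the responsible changes in a promoter reporter, and use allele-specific ChIP in cells from MOLF × FVB hybrids to examine occupancy in native chromatin.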